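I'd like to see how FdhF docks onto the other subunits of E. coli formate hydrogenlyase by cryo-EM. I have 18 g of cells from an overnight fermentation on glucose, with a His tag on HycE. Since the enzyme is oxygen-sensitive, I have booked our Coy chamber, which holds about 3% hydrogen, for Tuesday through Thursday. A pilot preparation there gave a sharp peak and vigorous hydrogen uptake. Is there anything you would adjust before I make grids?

Cancel the chamber booking and work in air from lysis through grid freezing. Under hydrogen, the hydrogenase remains active but nearly all FdhF departs, so your pilot's peak and activity say nothing about docking. Aerobic purification keeps FdhF on a fraction of the complexes.

Take the earlier main gel-filtration species, pool fractions where the 80 kDa band accompanies the Hyc subunits, and confirm its identity by mass spectrometry. Expect much lower activity and apparent damage at the [NiFe] site. Accept that cost for this question, and describe the contacts as those of air-exposed enzyme.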